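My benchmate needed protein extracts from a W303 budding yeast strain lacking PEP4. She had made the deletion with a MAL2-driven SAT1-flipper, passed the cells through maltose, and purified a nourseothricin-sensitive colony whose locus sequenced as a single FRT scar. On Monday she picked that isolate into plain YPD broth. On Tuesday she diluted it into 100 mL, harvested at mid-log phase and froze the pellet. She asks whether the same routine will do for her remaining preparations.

Her routine is sound, and she can keep using it. The sequenced FRT scar and drug sensitivity show that the cassette, including its recombinase gene, had already left this isolate before she grew it for protein.

Culture format matters at an earlier stage. While S. cerevisiae still holds a SAT1-flipper controlled by the Candida albicans MAL2 promoter, it grows badly in liquid containing nourseothricin, and drug-free liquid risks accumulating cells that have lost the marker. Anyone maintaining that intermediate should use YPD agar with 10 or 75 µg/mL of the drug and scrape off the cells they need. Her finished strain has no marker left to retain, and its deletion is stable without selection.

For each remaining preparation, she should start a fresh colony in plain YPD, shake it overnight at 30 °C, dilute to an OD600 of about 0.1 to 0.2, and harvest at the same density as before. Nourseothricin should stay out of the medium, since this strain is now sensitive to it.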